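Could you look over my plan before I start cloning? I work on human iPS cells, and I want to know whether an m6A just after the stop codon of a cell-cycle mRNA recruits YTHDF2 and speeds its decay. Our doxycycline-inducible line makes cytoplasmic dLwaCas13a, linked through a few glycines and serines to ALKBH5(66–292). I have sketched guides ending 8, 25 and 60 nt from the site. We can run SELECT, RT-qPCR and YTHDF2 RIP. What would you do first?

Flanking guides are the customary way to keep the site single-stranded for ALKBH5, but with your fusion all three could leave it methylated. Those spacings belong to other editors. Yours can fail across a gap of 3 nt.

1. Redesign so that every candidate covers the m6A. Numbering it 0, start with −14 to +13, and add −9 to +18 and −19 to +8. Check uniqueness and use the reverse complements as spacers.

2. Keep your 8-nt guide as an expected negative. Support for the cutoff is limited, so this check is worthwhile.

3. Give doxycycline for about 24 hours, then run SELECT. Compute 2^(−ΔΔCt) against an unmethylated position in that mRNA and against uninduced cells. Pick the guide giving the most product. Removing roughly half the mark would be a good outcome.

4. Take that guide into the decay and RIP experiments, with non-targeting and inactive H204A controls. The guide sits where YTHDF2 binds, so credit demethylation only with the loss of input-normalised RIP signal beyond that seen with H204A.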